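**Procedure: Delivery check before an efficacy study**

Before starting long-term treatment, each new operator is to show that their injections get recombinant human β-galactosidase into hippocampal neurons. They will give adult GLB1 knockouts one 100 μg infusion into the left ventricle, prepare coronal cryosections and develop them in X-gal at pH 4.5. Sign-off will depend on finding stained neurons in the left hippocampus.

Hippocampal neurons stain 48 hours after this infusion, whereas at 3 and 24 hours the activity shows around vessel-like structures. The evidence is qualitative, and its consistency between mice is unknown.

1. Plan for 48 hours, because a next-day check could fail a competent operator.
2. First collect two or three infused knockouts at each of 24 and 48 hours, to verify the interval locally.
3. Process all slides together with a neuronal marker, so that identification goes beyond appearance. Add wild-type and untreated knockout tissue as positive and negative controls.
4. Examine the cannula and enzyme if infused brains are blank while wild-type tissue stains, since the stain itself has worked.
5. If both harvests show vessels alone, try 72 to 96 hours before changing technique. Whether this helps remains open.

Why do the neurons lag? The cause is unknown. Enzyme might travel slowly, possibly along axons, or arrive early and take time to become detectable.

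Both possibilities lead to the same rule. Assess delivery at 48 hours when the pilot supports it, and accept 24 only if neurons already stain then.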